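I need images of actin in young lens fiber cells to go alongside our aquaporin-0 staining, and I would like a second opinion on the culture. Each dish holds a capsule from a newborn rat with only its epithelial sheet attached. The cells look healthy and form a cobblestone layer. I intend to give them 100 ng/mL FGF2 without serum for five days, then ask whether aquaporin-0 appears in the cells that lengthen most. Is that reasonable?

Yes, go ahead with 100 ng/mL. Generous FGF2 becomes a problem when you are preserving fibers already present in a whole mouse lens, where about 1 ng/mL suffices and more flattens protrusions and crowds the tips. Your dishes contain only epithelium, so you must induce fibers, and a maintenance dose would not accomplish that.

Replenish the medium on your normal schedule and keep some companion dishes without FGF2. On day five, fix both sets, stain with phalloidin and your antibody, and relate aquaporin-0 signal to cell length.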